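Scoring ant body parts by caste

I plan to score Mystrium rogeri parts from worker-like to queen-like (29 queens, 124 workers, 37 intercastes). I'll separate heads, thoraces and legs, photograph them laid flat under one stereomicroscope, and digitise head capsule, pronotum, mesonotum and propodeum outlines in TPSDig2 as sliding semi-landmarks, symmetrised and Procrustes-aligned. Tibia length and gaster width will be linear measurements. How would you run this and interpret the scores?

Each part needs its own axis, defined by workers and queens alone, with intercastes placed on it afterwards. Two things could distort that placement.

The first is projection. A queen's domed thorax rests differently from a worker's, so tilt could pass for shape. However, ten degrees foreshortens a flat outline by only about 1.5%. Sloping sclerites are more sensitive, but with consistent orientation the error should remain small beside the difference between a flight thorax and a worker thorax.

The second is allometry. Procrustes alignment removes size but retains size-related shape. That is part of caste differentiation, so it leaves the scores valid, although different scores among parts need not imply independent developmental control.

The plan should work as proposed. Level each part against the same anatomical references, include a scale, anchor outlines at homologous points, and measure gaster width across one specified rigid tergite. Slide and align all 190 specimens together, separately for each structure, retaining centroid size. Project each shape onto the line joining the worker mean (0) and queen mean (1), and rescale log tibia length and log gaster width likewise. This avoids overfitting a discriminant function to many coordinates with only 29 queens. Report each caste's spread and each specimen's distance from the axis, since 0.5 can describe either an intermediate or an unusual shape. Similar intermediate scores across parts indicate a uniformly intermediate ant, while disagreement beyond that seen within workers and queens indicates a mosaic. Plotting scores against body size then shows which parts become queen-like at smaller sizes.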